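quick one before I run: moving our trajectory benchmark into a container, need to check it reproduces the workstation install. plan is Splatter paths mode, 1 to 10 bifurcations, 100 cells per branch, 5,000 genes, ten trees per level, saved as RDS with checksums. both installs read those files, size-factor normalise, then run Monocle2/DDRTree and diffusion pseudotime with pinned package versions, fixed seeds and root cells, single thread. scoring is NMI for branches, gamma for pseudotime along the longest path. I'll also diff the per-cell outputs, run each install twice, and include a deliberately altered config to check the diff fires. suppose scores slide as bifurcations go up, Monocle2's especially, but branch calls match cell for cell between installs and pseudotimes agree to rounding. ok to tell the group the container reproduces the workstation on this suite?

The claim we need to support is that two installs give the same answers from the same inputs, so let's look for ways they could appear to agree while actually differing.

Simulation could muddy things if each install generated its own trees, but both read the same checksummed RDS files. Numerical drift is more plausible, since pinned R packages can still sit on different linear algebra libraries. That could flip an eigenvector or nudge DDRTree towards another tree. However, fixed roots anchor the direction, fixed seeds and a single thread limit run-to-run variation, and running each install twice reveals any that remains. Any drift that mattered here would appear in the outputs we are comparing.

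Could the scores conceal a difference? They could on their own, because different branch assignments can give the same NMI, and gamma only sees ordering along the longest path. But we are also comparing every cell's branch call and pseudotime, which is much stricter. A broken diff that always reports agreement would fool us too, and the deliberately altered config tests for that.

Then we have the sliding scores. More bifurcations make reconstruction harder, and DDRTree may merge branches when it squeezes a complicated tree into a few dimensions. Cell number also rises with branch count, and Splatter's paths may suit one method better than the other. Those points would matter if we were explaining the decline or ranking the methods. They do not undermine reproduction, because a faithful container should make the same mistakes as the workstation. Even a shared configuration error would leave that claim standing.

None of these risks survives, so we should go ahead as planned. If the repeats agree, the altered config trips the diff and the outputs match as you describe, I am very confident you can tell the group that the container reproduces the workstation on this suite, with identical branch calls and pseudotimes equal to rounding.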